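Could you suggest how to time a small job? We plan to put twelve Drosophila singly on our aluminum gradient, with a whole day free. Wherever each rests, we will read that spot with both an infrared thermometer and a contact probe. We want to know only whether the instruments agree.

Testing subjects in turn all day can confound a trait with the hour. That matters when comparing flies, because later ones prefer more warmth. Since a lone fly settles in about three minutes, such comparisons are best made with one early reading apiece, within a narrow window.

Your comparison, however, is between two instruments at one spot. Afternoon flies may well pick warmer spots, but both thermometers will face the same temperature, so the shift cannot create a disagreement.

The customary 20 minutes is fine, at whatever hours suit you. Let the gradient equilibrate, wait for each fly, take the two readings back to back, and examine the paired differences.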